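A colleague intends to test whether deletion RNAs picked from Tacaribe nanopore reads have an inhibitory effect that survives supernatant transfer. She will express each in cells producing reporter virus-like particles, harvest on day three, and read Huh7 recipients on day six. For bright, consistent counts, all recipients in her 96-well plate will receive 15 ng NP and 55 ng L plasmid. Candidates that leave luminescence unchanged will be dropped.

Recipient light comes from delivered minigenomes being copied and transcribed by NP and L. Inhibitory Tacaribe deletion RNAs leave less minigenome in the supernatant, yet recipients overexpressing those proteins barely show the difference. Her plan could therefore discard real inhibitors.

She should add untransfected recipients and confirm that their weaker control signal declines with dilution and stands well above carried-over luciferase and no-L producer background. Should it be too faint, titrating helpers from the area-adjusted producer dose is worth trying. Otherwise, the untransfected wells should decide which candidates stay.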